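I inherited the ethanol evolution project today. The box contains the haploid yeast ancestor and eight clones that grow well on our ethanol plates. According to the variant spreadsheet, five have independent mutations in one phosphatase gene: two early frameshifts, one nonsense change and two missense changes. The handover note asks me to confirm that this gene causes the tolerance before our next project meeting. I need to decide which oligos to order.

My instinct is to order deletion primers, but I don't know that these alleles are nulls. A deletion could grow worse on ethanol even if they all help, and agreement on another stress or a reporter wouldn't rule that out.

I'll order repair templates for an exact frameshift, the nonsense change and a missense change, and edit each into the ancestor's native locus. Then I'll spot them beside the ancestor and evolved clones on our original ethanol plates. Matching its clone makes an allele sufficient. Any deletion I make will only be a comparator.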